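Dear student,

A biochemist using EDTA to remove part of ATP synthase from cyanobacterial membranes would naturally assume that everything else stays put. Yet the loosely attached light-harvesting antennae leave too, so rates in dim light understate the gain. A treatment aimed at one component can carry off others that are weakly held.

Now consider your project.

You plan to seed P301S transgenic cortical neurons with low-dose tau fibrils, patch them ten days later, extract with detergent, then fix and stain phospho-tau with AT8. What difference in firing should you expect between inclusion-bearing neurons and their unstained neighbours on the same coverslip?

Your detergent, like EDTA, may take more than intended, with early tau pathology as your antennae. Extraction can hide widespread seed-induced staining, so the difference may look misleadingly small. If half your controls are equally impaired, it halves.

Labs' findings are mixed, so check. Antennae can be added back, but your signal must be preserved: fix seeded and unseeded pilots in 4% paraformaldehyde, permeabilising afterwards. If AT8 distinguishes them, skip extraction and score early pathology separately. If it is high in both, use MC1, pFTAA or extraction, with no early class. Whichever you find, compare the neighbours' firing with that of unseeded P301S neurons.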